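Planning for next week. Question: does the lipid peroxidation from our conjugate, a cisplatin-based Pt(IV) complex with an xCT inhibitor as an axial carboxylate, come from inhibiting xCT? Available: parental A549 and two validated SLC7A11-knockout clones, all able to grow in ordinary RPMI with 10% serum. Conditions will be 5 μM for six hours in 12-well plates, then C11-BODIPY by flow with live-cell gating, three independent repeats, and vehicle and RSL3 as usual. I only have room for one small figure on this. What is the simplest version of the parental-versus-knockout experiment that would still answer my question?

The result I'm hoping for is oxidised BODIPY in the parental cells and no increase in either knockout, so I should work out whether that pattern would settle it. Clones that grow in ordinary RPMI have found a way to live without xCT, and might have become generally resistant to peroxidation. RSL3 already covers that reasonably well, and also shows whether a raised baseline leaves room for further oxidation. A clonal quirk is unlikely to appear twice. Live gating could hide the strongest responders, but substantial death by six hours would be visible in the events I already collect.

The platinum is harder to dismiss. Pt(IV) has to be reduced to release both cisplatin and the axial inhibitor, and deleting SLC7A11 is likely to lower cysteine and glutathione. Other cellular reductants can do the job, though RPMI supplies no ascorbate, so slower activation in the clones is a real risk. Findings on whether a reduced thiol supply slows Pt(IV) activation are mixed across labs. A flat knockout could then mean either that the target is missing or that the prodrug stayed intact. Even peroxidation caused entirely by platinum could look dependent on xCT, and RSL3, which needs no reduction, would behave normally throughout.

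Rescue with mercaptoethanol wouldn't separate these, because it also changes the thiol supply. What I need is a treatment that skips activation, namely cisplatin plus the free inhibitor. If that mixture oxidises the probe in knockouts while the conjugate doesn't, the released components can act without xCT, and I can't claim the mechanism. If both work in parental cells and neither works in the clones, failed activation becomes a much less likely explanation.

I'll run all three lines with vehicle, RSL3, conjugate and the unlinked mixture at 5 μM each, in one grouped plot with the vehicle baselines visible. Uptake won't match exactly between mixture and conjugate, but if both responses disappear in clones that still respond to RSL3, I'll be fairly confident that the peroxidation comes through xCT.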